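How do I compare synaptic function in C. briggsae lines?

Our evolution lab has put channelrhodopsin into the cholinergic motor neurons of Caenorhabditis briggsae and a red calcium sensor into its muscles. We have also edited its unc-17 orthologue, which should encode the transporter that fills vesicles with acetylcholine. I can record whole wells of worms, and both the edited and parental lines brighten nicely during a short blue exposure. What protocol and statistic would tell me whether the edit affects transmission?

Leave the light on for about two minutes and compare the fraction of each well's peak that remains near the end. In C. elegans, animals with badly impaired vesicle filling can produce a full-sized calcium rise, probably because their muscles grow more excitable. Continued drive makes them fade sooner, presumably by using up functional vesicles. A brief exposure could therefore make a damaging edit look harmless.

Start by loading roughly 1,000 worms per well, and arrange at least three independently grown batches of each line. Raise some without retinal too. Collect a resting baseline, then illuminate for 120 seconds. Remove the step in fluorescence caused by the blue light itself, and make sure the retinal-free wells are then flat.

For each well, subtract the baseline to get ΔF(t), and compute N(t) = ΔF(t)/ΔF(peak). Graph the edited line's mean N(t) minus the parent's. Extra fatigue pulls this curve negative, which in C. elegans happens after about 20–25 seconds.

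To get one number per well, average N(t) between 90 and 120 seconds. Use a pilot to find where the lines separate best relative to their variability, settle the interval, and test it on new batches. Report the difference between lines with its uncertainty across batches. A lower average in the edited line supports a failure to sustain transmission.

Keep the unscaled height and time to peak beside that number. Small or slow responses can appear deceptively durable, and a change in height alone will escape this score.

The evidence comes from a few C. elegans alleles, and the score is unvalidated, so check the timing in your parental line and include a known release mutant if you can. Use pooled recordings for this, since individual worms rise and fade several times faster. Finally, recycling faults can produce similar curves, so attributing the effect to filling requires independent evidence.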